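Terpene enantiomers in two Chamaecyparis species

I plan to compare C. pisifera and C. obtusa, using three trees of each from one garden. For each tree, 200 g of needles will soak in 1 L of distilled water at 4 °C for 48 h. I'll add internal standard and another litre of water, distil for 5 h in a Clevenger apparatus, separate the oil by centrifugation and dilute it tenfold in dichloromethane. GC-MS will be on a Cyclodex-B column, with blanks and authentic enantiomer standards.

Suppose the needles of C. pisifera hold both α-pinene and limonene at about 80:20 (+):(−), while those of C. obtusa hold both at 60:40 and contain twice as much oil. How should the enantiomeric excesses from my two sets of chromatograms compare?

Enantiomeric excess is a ratio within one compound. Soaking, distillation, centrifugation and dilution lose both enantiomers in the same proportion, and the mass spectrometer responds equally to each. Oil yield and recovery therefore cancel, leaving chemical change and peak measurement as the possible sources of distortion.

Five hours of boiling could conceivably racemise the terpenes. However, thermal racemisation of α-pinene and limonene requires temperatures well above 100 °C. Acid catalysis is possible, but needle infusions are only mildly acidic, and these poorly soluble hydrocarbons leave with the steam once released, spending much of the run in the cool trap. Any α-pinene lost by hydration or rearrangement is lost equally from both enantiomers. Lowering an excess from 60% to even 54% would require a tenth of the compound to become racemic, which is unlikely under these conditions.

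Limonene could also be formed from α-pinene or α-terpinyl acetate. If new, racemic material made up 5% of the recovered limonene, excesses of 60% and 20% would become 57% and 19%. An optically active contribution could shift them somewhat more, but erasing the species difference would take extensive conversion.

Finally, a tenfold dilution is concentrated for a chiral capillary column, and overloading could merge neighbouring peaks. An adequate split ratio normally handles this, and the standards will show the expected resolution. The doubled yield of C. obtusa does not itself double the column load, because each oil is diluted by the same factor.

The chromatograms should show about 60% excess of the (+) enantiomer for both compounds in C. pisifera and about 20% for both in C. obtusa. The excess is thus about threefold, or 40 percentage points, higher in C. pisifera, regardless of the greater oil content of C. obtusa.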